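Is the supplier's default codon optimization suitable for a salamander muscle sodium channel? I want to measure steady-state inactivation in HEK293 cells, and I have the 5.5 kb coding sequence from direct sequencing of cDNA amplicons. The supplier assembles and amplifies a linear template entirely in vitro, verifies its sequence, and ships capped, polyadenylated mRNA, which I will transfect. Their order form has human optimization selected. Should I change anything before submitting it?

You can leave the default selected and place the order.

There is a case in which that setting may not be enough. Some long sodium channel genes delete or rearrange while their plasmids grow in E. coli, and optimization for human expression does not reliably prevent this. The remedy that has worked for poison frog NaV1.4 is to resynthesize the gene with its DNA as different as possible from the original, keeping the same protein.

Your template, however, is assembled and amplified in vitro, and you transfect the mRNA made from it. No bacterium ever carries the gene, so bacterial rearrangement cannot occur. Maximizing divergence would solve nothing here, whereas optimizing for the cells that will translate the message is a sensible choice.

Translate the proposed sequence and confirm that it matches your salamander protein. When the mRNA arrives, check that it is full length, and transfect it with a fluorescent marker. Include mock-transfected cells, run your usual prepulse protocol, and fit normalized peak current against prepulse voltage to obtain the inactivation midpoint.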